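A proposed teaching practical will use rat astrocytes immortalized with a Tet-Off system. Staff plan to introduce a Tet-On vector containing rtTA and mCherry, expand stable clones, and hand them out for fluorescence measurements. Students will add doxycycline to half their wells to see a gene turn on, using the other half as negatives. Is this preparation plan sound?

The plan needs a pilot first. Tet-On expression without added doxycycline is known in a human granulosa line immortalized with Tet-Off, which makes it a risk for these astrocytes.

1. Review the derivation record for tTA, the Tet-Off activator. It binds Tet operators without drug and is the likely cause in the granulosa cells, although selection of leaky clones could also explain it.

2. Before cloning, transfect the vector with a constitutive marker of another color. Culture with and without about 1 μg/mL doxycycline for 48 hours, using tetracycline-free serum. This can save weeks spent on clones that never turn off.

3. Compare untreated mCherry intensity with parental background at fixed settings. Setting untreated wells to one would conceal existing expression.

4. If the baseline is low and induction strong, select clones and retest each, because integration site may change the outcome.

5. If the baseline is high, hold off on cloning, since the practical needs an off state. Try astrocytes with no Tet regulator first.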